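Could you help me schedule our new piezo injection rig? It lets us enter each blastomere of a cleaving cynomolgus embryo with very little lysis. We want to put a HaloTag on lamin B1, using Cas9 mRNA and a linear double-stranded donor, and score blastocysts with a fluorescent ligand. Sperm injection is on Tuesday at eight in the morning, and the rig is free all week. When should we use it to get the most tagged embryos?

Most people would try the 2-cell stage on Wednesday, because that works well in mice. In cynomolgus embryos, expect much less knock-in then, and less still at four cells, even with every blastomere injected. Use the rig on Tuesday. Check from two in the afternoon and inject zygotes once both pronuclei show. For further gains, suppress competing end joining by adding CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. Evidence on timing is thin, but move later only if that beats zygotes injected alongside.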